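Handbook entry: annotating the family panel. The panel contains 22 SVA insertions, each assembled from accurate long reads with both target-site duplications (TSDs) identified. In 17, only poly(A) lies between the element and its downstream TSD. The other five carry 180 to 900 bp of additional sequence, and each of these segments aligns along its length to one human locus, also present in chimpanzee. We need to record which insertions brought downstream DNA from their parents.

Extra sequence arises when an SVA transcript includes downstream flank and is copied elsewhere. Length and uniqueness filters miss these transductions when they are tiny or also match sibling copies. Here every segment is at least 180 bp and maps once, so the usual filters lose nothing.

1. Keep segments of at least 30 bp, because these are long enough to map.
2. Call the five uniquely mapped segments as 3′ transductions, because each has a clear origin.
3. Score the other 17 as negative, because poly(A) alone is no evidence of transduction.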